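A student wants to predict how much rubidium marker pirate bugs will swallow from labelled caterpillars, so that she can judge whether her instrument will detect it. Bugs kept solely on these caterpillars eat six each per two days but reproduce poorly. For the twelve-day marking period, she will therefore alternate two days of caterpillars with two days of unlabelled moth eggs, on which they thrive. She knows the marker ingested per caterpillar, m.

First discount feeding within the caterpillar periods. The baseline, B = 6, arises from persistent undernourishment, while recently egg-fed bugs mostly sit out short gaps, eating only a fraction r, roughly 0.3, of that amount.

Across n periods, with caterpillars present for a fraction f, consumption is therefore n × f × r × B. If prey are eaten equally completely, marker intake is 6 × 0.5 × 0.3 × 6 × m, or about 5m. The schedule alone predicts 18m. Evidence for r is narrow, so check it by counting survivors over several cycles.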